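Dear student,

An enzyme that fails to speed up when you collapse the voltage across its membrane is easily written off as moving no charge. Yet valinomycin, added to remove that voltage, can also inhibit a nitric oxide reductase directly. The slowing cancels the expected acceleration, and a charge-moving enzyme looks neutral.

Microbiologists meet something similar with aminooxyacetate. They add it to block an enzyme that makes hydrogen sulfide, and their cultures may release more gas. It probably also disables enzymes that consume sulfide and use the same cofactor. Both predictions fail because they count only the action for which the reagent was chosen. Now to your project.

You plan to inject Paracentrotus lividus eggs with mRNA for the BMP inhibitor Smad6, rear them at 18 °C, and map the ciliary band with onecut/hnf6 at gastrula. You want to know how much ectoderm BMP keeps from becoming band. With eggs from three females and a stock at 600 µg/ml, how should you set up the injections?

You too will credit one target with everything an inhibitor does. That fails whenever it reaches a second process feeding the same readout. Here the neighbour is Nodal, which represses band identity ventrally and induces the BMP2/4 that represses it dorsally. Whereas the side actions above hide or reverse an effect, this one enlarges it: you would award BMP the whole ventral territory.

Fortunately, dilution can separate the two actions, because Smad6 is BMP-selective at low doses only. Below about 180 µg/ml, onecut/hnf6 spreads dorsally. Above about 220 µg/ml, Nodal targets also disappear, probably because the pathways use related Smads, and the marker fills the ectoderm.

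Those limits are close and approximate, so inject a series, perhaps 100, 150, 200 and 300 µg/ml, at constant volume. At every dose, use in situ hybridization for dorsal msx, for the Nodal target chordin soon after its onset at swimming blastula, and for onecut/hnf6 at gastrula. Make your map at a dose that removes msx and keeps chordin.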